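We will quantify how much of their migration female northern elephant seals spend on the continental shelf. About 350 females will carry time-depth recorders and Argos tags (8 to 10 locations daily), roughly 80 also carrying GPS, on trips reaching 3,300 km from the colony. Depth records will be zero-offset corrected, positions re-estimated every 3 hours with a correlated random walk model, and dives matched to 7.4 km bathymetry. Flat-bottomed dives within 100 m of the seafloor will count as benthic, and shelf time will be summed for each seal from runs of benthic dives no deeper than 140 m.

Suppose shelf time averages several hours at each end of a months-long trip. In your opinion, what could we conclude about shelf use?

Let's put the scale on the board first. If we take six hours at each end, we have twelve hours on the shelf, which is about 0.7% of a 75-day trip and 0.2% of a 220-day trip.

Now we ask whether position error could overturn that. Argos fixes can be off by several kilometres or more, and we are interpolating them onto a 7.4 km grid. Near the shelf break, a true bottom dive could be assigned to deep water and dropped. At a rough travel speed of 3 to 4 km per hour, misplacing the edge by 5 to 10 km changes a crossing by about one to three hours. To reach even 5% of the shorter trip, however, we would need to have missed more than three days.

That is implausible, because dive depth, shape and timing come from the recorder, independently of position. Days of shallow, flat-bottomed diving would be conspicuous among the usual dives to several hundred metres. Our 100 m tolerance also absorbs much of the mismatch over a gently sloping shelf, and the 80 GPS animals let us size the remaining error. We may also miss some shelf travel in midwater, but crossing a narrow shelf adds only hours.

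So we can conclude that these females spend very little of their migration on the shelf, on average around 1% or less, consistent with brief crossings on departure and return. The exact hours are approximate, but location error does not threaten that conclusion.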